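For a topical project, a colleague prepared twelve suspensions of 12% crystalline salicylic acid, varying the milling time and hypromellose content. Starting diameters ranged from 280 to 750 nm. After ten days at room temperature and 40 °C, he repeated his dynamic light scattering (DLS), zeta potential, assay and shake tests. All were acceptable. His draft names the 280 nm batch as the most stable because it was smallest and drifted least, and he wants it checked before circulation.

DLS describes the prevailing nanoparticles in a diluted sample, so sparse micron-sized needles can settle or escape sampling while Z-average and polydispersity hold steady. Zeta potential and shaking address aggregation and caking, and assay counts drug at any crystal size. His ranking is therefore unsupported until he uses a microscope.

His favourite may even be the most vulnerable. Solubility follows S/S₀ = exp(2γV/rRT), where S₀ is bulk solubility, γ interfacial energy, V molar volume, r radius, R the gas constant and T absolute temperature. Fine particles dissolve and feed larger crystals, and warmth speeds the transfer. He should proceed as follows.

1. Remake the batches and examine them fresh, redispersed and undiluted, at 200× and 500×. Photograph a fixed number of fields without letting slides dry, and score needles longer than 2 µm as present or absent.
2. Record those with needles as initial failures and exclude them from the storage analysis.
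3. Store the others sealed at both temperatures for ten days, then repeat the microscopy. Run DLS alongside, diluting with drug-saturated solution filtered at 0.1 µm.
4. Reject every batch with needles, whatever its DLS result.
5. Choose among the remainder, confirming with independent preparations and in the final vehicle. If none remain, try gentler milling and more hypromellose, perhaps near 3%.

Given enough passes and failures, he can fit ln[p/(1−p)] = a + bd separately for each condition, with p the needle probability and d the initial diameter. He should report the midpoint, −a/b, with its uncertainty. Negative b means finer batches are riskier. Evidence for size thresholds is thin, so diameter alone cannot pass a batch, and ten days cannot establish shelf life.

For now, his draft can say only that mean size changed little and crystal growth was not assessed.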